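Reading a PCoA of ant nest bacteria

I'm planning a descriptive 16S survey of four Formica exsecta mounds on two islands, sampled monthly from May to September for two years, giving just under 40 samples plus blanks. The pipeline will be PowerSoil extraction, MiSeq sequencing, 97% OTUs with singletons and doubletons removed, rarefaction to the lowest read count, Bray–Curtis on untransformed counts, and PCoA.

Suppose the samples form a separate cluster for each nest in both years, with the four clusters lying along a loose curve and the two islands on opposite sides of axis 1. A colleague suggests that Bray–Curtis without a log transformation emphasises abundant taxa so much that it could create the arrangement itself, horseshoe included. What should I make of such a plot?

I'll picture a bacterium in one of these mounds. For months it lives with that nest's plant litter, moisture, warmth and ants. Then it is scooped into a tube, where it might grow if left warm and damp for long. Over a few cool hours before freezing, though, most of its neighbours barely divide, and their DNA persists even if they stop metabolising. For handling to create these clusters, each nest would need its own distinctive treatment repeated across two years. That seems unlikely with a common protocol.

After lysis, my bacterium counts in proportion to its amplified 16S copies, so your colleague is right that it has more influence if it is abundant. But the distance calculation knows nothing about nest labels. It can only group samples from one mound, month after month, if their abundant taxa really are more alike. A log transformation would give rarer taxa more weight and might shift the clusters, but I would expect such persistent separation to survive.

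The curve carries less information. Ordination can bend a gradient into an arch when distant samples share few taxa and their dissimilarities approach the ceiling, and this happens with transformed counts too. Here there are effectively only four positions, which can easily form a loose curve. Similarly, with two nests per island, one of the three possible ways of pairing them matches the islands by chance.

I would read the plot as showing that each mound has a distinctive community of abundant bacteria, with differences that persist across months and years. I would describe the island separation as suggestive and infer no gradient from the curve. Replotting with square-root or log counts will show whether less abundant taxa agree, but the planned analysis is sound for this descriptive survey.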